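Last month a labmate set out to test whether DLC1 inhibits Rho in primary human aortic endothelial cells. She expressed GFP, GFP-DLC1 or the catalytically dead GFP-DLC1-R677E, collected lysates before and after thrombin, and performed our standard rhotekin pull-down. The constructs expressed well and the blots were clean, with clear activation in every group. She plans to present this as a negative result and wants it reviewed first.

These blots cannot establish a negative. In endothelium, DLC1 can prevent Rho activation at the basal membrane without reducing total RhoA-GTP. She needs to observe that membrane directly.

1. Coexpress each construct with dT-2xrGBD, a fluorescent sensor that binds endogenous active Rho. Use the lowest level that responds clearly in controls. Retain both GFP and R677E, because the mutant can be dominant negative.
2. Plate the groups at equal density on fibronectin-coated glass.
3. Use total internal reflection fluorescence microscopy, holding angle and focus constant. This is the essential choice, because the sensor reports by changing location and its whole-cell brightness does not increase.
4. Acquire an image every 10 seconds through a 3-minute baseline and 12 minutes of thrombin exposure. Track cell outlines and check a vehicle addition and an inert membrane marker, since contraction or lifting also alters the signal.
5. Calculate F(t)/F0, where F(t) is mean footprint intensity minus background and F0 is its average before stimulation.
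6. Compare groups at a time fixed beforehand, around 2 minutes, in at least three independent experiments. Controls may rise by roughly half, while inhibition leaves the wild-type curve nearly flat. That estimate rests on little evidence, so let a pilot determine cell numbers.
7. Repeat the pull-down alongside, including a total RhoA blot. Lost basal recruitment together with intact bulk activation supports local inhibition.
8. Assess resting activity separately, because the ratio removes baseline differences. Stress fibers, focal adhesions, traction and phospho-cofilin provide indirect evidence, whereas phospho-myosin light chain may not drop.

Her talk should note that the sensor cannot separate Rho isoforms. A flat curve also would not prove action at adhesions, since the cytoplasmic GAP domain alone can produce one. Finally, thrombin may still enlarge adhesions and send YAP into the nucleus even when DLC1 is working.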